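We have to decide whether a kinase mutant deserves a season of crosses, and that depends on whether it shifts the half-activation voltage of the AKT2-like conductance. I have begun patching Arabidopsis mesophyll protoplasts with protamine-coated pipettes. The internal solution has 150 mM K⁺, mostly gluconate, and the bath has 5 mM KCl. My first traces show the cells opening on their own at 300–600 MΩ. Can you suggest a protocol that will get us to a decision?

Most people would clamp near −70 mV and wait for the seal to improve. In protoplasts that open before a gigaseal forms, that often makes the inward current swell until the cell is gone. The first three steps therefore matter most.

1. Command 0 mV before the pipette touches, since you cannot time the break-in.
2. Stay there until the current shrinks and steadies, generally within ten minutes. Mounting inward current signals failure.
3. Go back to 0 mV for 20–30 seconds after every sweep, even though this leaves K⁺ channels open. Short negative excursions are tolerated.
4. Before collecting data, test input resistance and access with small steps. Even a bad seal looks quiet near zero.
5. Turn off leak subtraction. Roughly two-thirds or more of the gated conductance can be active at this hold, so you would subtract signal.
6. Give one-second steps from +120 to −160 mV in 20 mV decrements, each followed by a 30 ms ramp from +70 to −70 mV. Confirm that the ramp current is linear, and divide its slope against voltage by membrane area to get G.
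7. Correct voltages for your junction potential. With solutions like yours, a zero command may really be about −23 mV.
8. Fit each cell to G = G_b + (G_max − G_b)/(1 + exp[zF(V − V½)/RT]). Here V is the corrected step voltage, G_b the background including leak, G_max the plateau, z the gating charge and V½ the half-activation voltage. F, R and T have their usual meanings.
9. Read the reversal potential where the ramp currents cross. A value near −30 mV implies that other ions contribute. Extra bath K⁺ should move it positively, though perhaps by much less than Nernst predicts.

Base your decision on the difference in V½ between genotypes and its confidence interval. The holding advice comes from a single laboratory and has no established mechanism or voltage threshold. If you want a more negative hold, first compare drift and survival in spare cells.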